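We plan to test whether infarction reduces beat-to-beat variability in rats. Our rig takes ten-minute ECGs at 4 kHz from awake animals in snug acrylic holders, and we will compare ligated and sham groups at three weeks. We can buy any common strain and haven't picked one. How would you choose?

Most people would ask about timing precision, but 4 kHz is ample for rat R waves. I would look at the state in which you measure them. If a procedure itself pushes a signal almost as low as it goes, disease has little left to take away. Your holder might do that in some strains, making damaged autonomic control look normal.

In rats this is only a suspicion, and even in mice laboratories disagree. But restrained C57BL/6 mice can show almost no loss of variability after infarction, probably because sympathetic tone already dominates, while C57BL/6 × 129 F1 hybrids start three to four times higher and drop by 60–80%.

So choose by baseline in the holder. Record a few healthy rats from two or three strains after identical acclimatisation, and favour high SDRR and RMSSD. Confirm that atropine plus propranolol, at rat doses, removes the advantage. Ask about survival before ordering, too: with the mouse hybrids you would budget to lose half, and your rats will need their own allowance.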